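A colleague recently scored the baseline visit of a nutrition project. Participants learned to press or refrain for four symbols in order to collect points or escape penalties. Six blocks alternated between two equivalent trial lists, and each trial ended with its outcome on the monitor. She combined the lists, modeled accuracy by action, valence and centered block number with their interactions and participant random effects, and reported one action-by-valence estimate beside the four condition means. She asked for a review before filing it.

Her analysis is appropriate. The thing to establish before combining alternating blocks in this task is whether some of them withheld feedback. Where that happens, people may press less for penalty cues in particular, which can raise measured Pavlovian bias despite better overall performance. The blocks then need separate estimates, and either lowered perceived control or greater caution might explain the difference.

In her experiment, every trial ended with a displayed outcome. Switching between equivalent lists took away no information about the consequences of acting, so there is no feedback contrast to model and no reason to split the data.

The remaining review is routine. Her interaction should correspond to (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), as it will if nogo and avoid are coded +0.5 and go and win −0.5. The random effects should include that interaction's slope where the data allow. She has already accounted for a trend over blocks and shown which conditions contribute to the score. She can file the pooled estimate as the baseline.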